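An azidocoumarin at millimolar concentration modifies at least one purified, reduced protein with a reactive cysteine, a bacterial peroxiredoxin, within an hour and without copper or alkyne. Intact-protein electrospray spectra show two new species: an adduct assigned as protein plus reagent minus N₂, and a species 32 Da lighter than the parent, assigned as sulfur loss. No adduct that retains the azide appears, and the azide-free dye rhodamine B gives no adduct at all. It is usual to treat an azide as inert until clicked, and to use it as a dye-only control. Doing so risks blaming the dye for the modification, or missing it by searching only for the full reagent mass.

The likely explanation for the adduct is that the free thiol attacks the azide, releasing N₂ and leaving a sulfenamide (protein–S–NH–R), although light activation of the azide could give the same mass. The −32 Da species might come from the adduct breaking down inside the spectrometer, but this is unproven, and it could instead form in solution.

1. By default, use an azide-free analogue as your dye-only control. The corresponding aminocoumarin is a workable choice that gives no labeling in cells by flow cytometry, though it is not known to outperform the azide in the same assay.

2. Whenever an aryl-type azide meets a reduced protein, search for a gain of the whole reagent's mass minus 28.01 Da (a calculated +230.27 Da for 3-azido-7-diethylaminocoumarin) and for sulfur loss at −32.06 Da. Extend the deconvolution window below the parent mass, and distinguish sulfur loss from dehydroalanine at −34.08 Da.

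3. If you need the azide, check it first. Incubate your reduced protein with it, without copper or alkyne, alongside a vehicle-only sample. Match your working concentration, buffer, lighting and full exposure time. Desalt and record intact masses. If no new peaks appear, the reaction is negligible under those conditions, so proceed. If new peaks appear, the azide reagent is modifying your protein. Try blocking free thiols and shielding from light, and proceed only if a repeat shows the peaks are gone.

This behavior is established for one azidocoumarin and one reduced protein, and the oxidized protein appears to be spared. With other azides or proteins, at micromolar concentrations, or in lysates and cells, the reaction is unproven but still worth allowing for. Choose an azide-free control where you can, and treat an azide as inert only after a matched sample without copper or alkyne comes back clean.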